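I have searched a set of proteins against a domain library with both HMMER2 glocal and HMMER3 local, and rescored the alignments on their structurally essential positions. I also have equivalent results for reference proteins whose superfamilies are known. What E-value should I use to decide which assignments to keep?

HMMER3 reports preselected, high-scoring fragments, whereas glocal HMMER2 also reports poor full-length alignments. This probably helps explain why HMMER3's wrong hits look more significant after rescoring, making a shared threshold misleading.

Calibrate each program on your reference proteins. Collect its reported wrong-superfamily hits, and find the rescored E-value that admits your chosen fraction of them, such as 1%. Apply that cutoff only to that program. Expect HMMER3's to be roughly 100 to 1,000 times stricter. Evidence for this range is limited, so confirm both cutoffs on superfamilies excluded from calibration.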